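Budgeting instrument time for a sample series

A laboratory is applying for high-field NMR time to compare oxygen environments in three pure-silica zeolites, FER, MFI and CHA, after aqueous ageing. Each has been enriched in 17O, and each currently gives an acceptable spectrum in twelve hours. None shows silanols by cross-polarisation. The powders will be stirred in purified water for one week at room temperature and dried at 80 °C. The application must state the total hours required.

The usual approach is to request 36 hours and confirm by diffraction that the crystals survived, but intact crystals need not retain their label. Small amounts of water enter even hydrophobic frameworks, where bonds break and re-form. Oxygen is replaced while diffraction and 29Si spectra may barely change.

First, estimate the exchanged fraction, f = (x − x0)/(xw − x0). Here x0 and x are the initial and final framework isotope fractions, and xw is that of the water, present in excess. For a stirred week, allow about a tenth for FER, a third for MFI and up to half for CHA. These rough guides come from uptake in individual preparations, and the size of the loss is inferred from them. Do not scale them linearly with time, because exchange can level off within about a week.

Second, convert exchange into hours. Ordinary water leaves about 1 − f of the signal per milligram. Signal-to-noise grows with the square root of the scan count, so time rises by 1/(1 − f)². Allow about 15 hours for FER, 27 for MFI and 48 for CHA. The provisional request is therefore 90 hours.

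Third, limit the exposure. Keep labelled stock dry, and use unlabelled powder for supporting aqueous experiments. Treat a small labelled portion of each zeolite with exactly the planned duration, agitation and drying, since shaking and stirring can give different results.

Fourth, measure these dried portions. Compare mass-normalised, short-flip-angle 17O MAS intensities with a standard of known enrichment, allowing several percentage points of uncertainty. Recalibrate the standard if it has ever been wet. Use triple-quantum MAS, which excludes mobile water, to confirm that the label lies in framework bridges, and assess damage separately by 29Si NMR and diffraction.

Finally, recalculate the hours from the measured values of f, using the upper end of their uncertainty, and submit that total.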